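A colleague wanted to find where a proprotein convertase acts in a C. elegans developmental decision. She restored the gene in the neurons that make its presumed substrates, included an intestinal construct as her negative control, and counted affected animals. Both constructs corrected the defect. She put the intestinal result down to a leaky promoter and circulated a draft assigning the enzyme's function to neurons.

Remove the endogenous enzyme from neurons and from intestine separately, keeping the genetic background the same, and see which loss reproduces the defect. If neither does, remove it from both. This tests normal need, whereas the draft shows only that an added supply is sufficient. Follow up with single-copy rescue.

The intestinal result belongs in the paper. Convertases pass through the secretory pathway and may reach precursors after release, so intestine was never a safe negative control. Use non-transgenic siblings, and add a tissue that normally lacks the enzyme to probe action at a distance. Test the suspected leak by using the intestinal promoter to drive a cell-bound protein known to be needed in neurons. It should fail to rescue that protein's mutant.

The revision should not assume secretion either. Evidence for distant rescue is limited, cleavage outside cells is inferred, and other labs find strictly neuronal rescue for other traits. Check this case by deleting the proposed substrates and asking whether intestinal rescue disappears.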